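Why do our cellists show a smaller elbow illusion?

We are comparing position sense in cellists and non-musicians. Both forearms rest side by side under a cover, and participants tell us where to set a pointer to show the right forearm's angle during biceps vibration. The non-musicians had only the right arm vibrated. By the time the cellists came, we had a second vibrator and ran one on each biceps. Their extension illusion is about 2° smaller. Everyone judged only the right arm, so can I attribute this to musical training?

Best answer: Not yet, because pointing to one arm does not isolate it. With parallel forearms, also vibrating the other biceps cuts the illusion by roughly a fifth, or 2–3°, probably because the brain compares aligned arms. That could explain your whole difference.

Retest the cellists with only the right biceps vibrated. If you need both vibrators, test both groups with the left forearm rotated outward about 90° at the same elevation, which largely removes its influence. These sizes rest on limited evidence, so check them with left vibration on and off in each posture.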